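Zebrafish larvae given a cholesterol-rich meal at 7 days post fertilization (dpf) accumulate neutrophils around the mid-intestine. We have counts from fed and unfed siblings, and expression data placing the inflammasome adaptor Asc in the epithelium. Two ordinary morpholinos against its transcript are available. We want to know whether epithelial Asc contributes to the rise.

Start with what produces the count. Neutrophils respond to signals made after feeding, so Asc must be scarce on day seven. Oligo injected into the egg has largely worn off by then, making an unchanged count uninformative.

Next, consider what reaches the epithelium. Larvae swallow water, and specialized mid-intestinal enterocytes pinocytose the luminal contents. Although one might expect the oligo to remain in endosomes, enough reaches its RNA to give partial knockdown. **The water can therefore deliver ordinary morpholino without a carrier or gavage.**

Finally, existing protein must decay, so treatment has to precede feeding. The procedure follows:

1. Immerse 6 dpf larvae in 20 µM morpholino, or 20 nmol per millilitre of fish water, with siblings in matched control oligo.
2. Feed after 24 hours, keeping the oligo present throughout. Allow about 48 hours for stable protein.
3. Map delivery with fluorescein-tagged oligo. It should coincide with horseradish peroxidase staining after a two-hour soak at 10 mg/ml. Flow cytometry should place it in cytokeratin-positive cells, but not macrophages or neutrophils.
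4. Measure knockdown locally, since other tissue dilutes it. For splice blockers, sort fluorescein-positive cells from 50–100 dissected intestines and compare them with tagged-control cells by quantitative RT-PCR. For translation blockers, measure protein.
5. Verify activity by soaking GFP larvae in untagged anti-GFP morpholino for 48 hours. Corrected fluorescence, calculated as integrated density − (area × mean background), should fall partially.
6. Confirm any reduced recruitment with the second oligo and a dose series including 20 µM. Check intake and transit using food containing fluorescent microspheres.

The argument extends only to the pinocytic segment. Supporting evidence is limited, and neither other ages nor persistence after washout is established. Unchanged counts could reflect residual Asc, which a mutant would resolve.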